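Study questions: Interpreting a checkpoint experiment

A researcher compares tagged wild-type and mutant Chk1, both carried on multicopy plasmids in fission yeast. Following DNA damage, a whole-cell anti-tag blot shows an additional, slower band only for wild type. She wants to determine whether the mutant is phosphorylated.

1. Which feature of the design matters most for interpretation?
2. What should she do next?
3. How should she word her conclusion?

1. Multicopy expression matters most, because it reduces the fraction of Chk1 that shifts. A mutant's remaining phosphorylation may be invisible even though wild type shifts.
2. She should immunoprecipitate from about 10 mg of extract, with and without damage, and blot for both phospho-S345 and the tag, including wild-type, S345A and vector controls.
3. She should write "phosphorylated" for any reproducible induced phospho-band. "No detectable S345 phosphorylation" requires its absence, recovery comparable to a responsive wild type, and blank negative controls. Until then, the answer is "unresolved."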